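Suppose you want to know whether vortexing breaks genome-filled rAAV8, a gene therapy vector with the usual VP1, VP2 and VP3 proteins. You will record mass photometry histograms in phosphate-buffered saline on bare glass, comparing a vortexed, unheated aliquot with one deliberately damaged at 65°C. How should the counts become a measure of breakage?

Plot negative masses before counting fragments. Arriving particles register as positive and departing ones as negative. Unheated full rAAV8 on glass gives a spread at both signs below 2 MDa that tracks departures, even when ultracentrifugation finds no fragments. Therefore:

Low-mass counts = real material + departure-linked background.

Heating shrinks the second term but can add genomes to the first, so subtracting aliquots isolates neither. Likewise, empty/(empty + full) rises whenever full capsids vanish, so inferring ejection requires empty-free stock or an internal standard. Identify distinct peaks by nuclease digestion, and report only fragments that ultracentrifugation confirms.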